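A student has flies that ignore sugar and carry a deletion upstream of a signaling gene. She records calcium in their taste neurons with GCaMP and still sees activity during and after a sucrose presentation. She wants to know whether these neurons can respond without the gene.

**Does the remaining activity show that the gene is dispensable?**

No. An upstream deletion can disrupt feeding while leaving some gene function in these neurons.

**What should she record next?**

She should image a confirmed null beside her mutant and wild type, using the same sensor. If the null weakens sensor expression, she needs longer exposures and matching controls.

**How should she compare the traces?**

She should calculate (F − F0)/F0 for each phase against its preceding baseline. One phase may need the gene while another survives and dominates the overall peak.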